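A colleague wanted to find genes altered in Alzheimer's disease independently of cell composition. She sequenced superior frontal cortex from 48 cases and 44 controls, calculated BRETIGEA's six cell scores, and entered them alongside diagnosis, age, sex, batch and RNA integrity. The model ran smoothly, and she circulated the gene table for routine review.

The oligodendrocyte progenitor (OPC) term probably should go. Its markers are typically almost uncorrelated in cortex, making the score unreliable however smoothly the model runs. She should report each type's median pairwise correlation among its top 100 markers, reading about 0.1 as poor and about 0.4 or above as workable. She should also correlate estimates across 100 random selections of 50 markers from the leading 500 (25 from 250 for OPCs). Unless these checks say otherwise, she should refit with the remaining five types. Only refitting will show how much her table changes.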